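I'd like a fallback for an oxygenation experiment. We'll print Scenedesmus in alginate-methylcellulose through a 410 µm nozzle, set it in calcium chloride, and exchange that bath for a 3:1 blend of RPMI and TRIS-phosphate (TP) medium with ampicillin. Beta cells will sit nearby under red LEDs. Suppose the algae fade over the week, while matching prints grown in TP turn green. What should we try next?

Before changing any ingredients, look at the order of the liquids. Your co-cultured cells would leave a fabrication bath for foreign surroundings, while the controls return to familiar ones. Survival can depend on those first minutes even when the damage takes days to show, and a handling problem then looks like a nutritional one.

For you, that step is the exchange of calcium chloride for the blend. Reading the fading as starvation would tempt you to add more TP, and at 1:1 you would lose beta cell viability.

After strontium crosslinking, direct entry into this blend can kill printed Scenedesmus, and an intervening five-minute soak in TP prevents it. The reason is unknown, so I can't promise that calcium behaves alike, but it is the first thing I would test.

Make TP with 0.75 g/L sodium nitrate in place of ammonium chloride, which harms mammalian cells. Drain the crosslinker, cover the prints completely with TP at once, and wait five minutes before changing to your existing blend. Half a minute does little in the strontium system, and plain buffer is an untested substitute. Run unsoaked and TP-only prints alongside, reading photosynthetic yield on days one, four and seven. If the soak works with calcium too, soaked prints should approach the TP controls by the week's end, and you should then soak every batch.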